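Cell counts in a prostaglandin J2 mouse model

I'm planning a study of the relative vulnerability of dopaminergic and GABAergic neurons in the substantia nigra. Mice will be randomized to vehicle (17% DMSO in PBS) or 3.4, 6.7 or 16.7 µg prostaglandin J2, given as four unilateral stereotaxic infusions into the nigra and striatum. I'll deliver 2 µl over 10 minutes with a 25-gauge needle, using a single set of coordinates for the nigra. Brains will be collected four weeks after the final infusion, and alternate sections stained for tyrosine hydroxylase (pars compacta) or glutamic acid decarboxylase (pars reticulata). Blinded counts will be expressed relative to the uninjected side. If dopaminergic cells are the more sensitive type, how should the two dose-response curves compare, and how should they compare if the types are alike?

Your comparison depends on both populations meeting the compound, so I'd first ask whether one nigral site reaches the pars reticulata. Two microlitres is a sphere of roughly 0.8 mm radius, or about 1.3 mm if confined to extracellular space. The reticulata lies directly against the compacta, mostly within about half a millimetre. Prostaglandin J2 binds thiols and will be depleted as it spreads, but if each dose is in 2 µl, you are infusing roughly 5–25 mM of a compound that harms cultured cells at around tens of micromolar. Sparing the reticulata through lack of exposure would take a fall of a hundredfold or more across tissue the infusion should fill. That is unlikely, although a gradient could shift the curves somewhat.

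The striatal infusions also expose dopaminergic terminals, whereas reticulata neurons project mainly elsewhere. This could add retrograde dopaminergic loss even if the cell bodies were equally sensitive. It could plausibly produce a modest separation, but it would not explain survival of GABAergic cells directly exposed to the highest dose.

Finally, injured neurons can lose tyrosine hydroxylase without dying. Waiting four weeks reduces transient suppression, and a Nissl or NeuN count would confirm that missing staining means missing cells.

If dopaminergic cells are more sensitive, their injected-to-uninjected ratio should fall at lower doses and further, while the GABAergic ratio stays near its vehicle value or drops only at the top dose. If the types are alike, both should decline from their vehicle values over much the same range, perhaps with slightly greater dopaminergic loss from the extra terminal exposure. Marked dose-dependent dopaminergic loss beside a preserved reticulata would therefore support selective vulnerability in this model. A small offset would need a nigra-only group before you called it intrinsic, and two flat or two fully depleted curves would leave the question open.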